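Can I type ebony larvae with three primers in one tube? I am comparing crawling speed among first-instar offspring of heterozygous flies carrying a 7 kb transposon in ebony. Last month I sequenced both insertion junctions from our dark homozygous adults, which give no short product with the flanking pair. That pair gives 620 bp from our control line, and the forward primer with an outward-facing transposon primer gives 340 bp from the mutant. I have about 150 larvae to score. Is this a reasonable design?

Yes, go ahead with the three-primer assay.

This design fails when the insertion is known only from an annotation and the actual stock still amplifies normally across the site. That can happen with the exon 2 transposon listed for e^1, where homozygotes then look wild type or heterozygous. Labs have had mixed results with that allele, so anyone using it should check their own dark adults. The usual alternative is e^11, with its deletion of about 500 bp.

You have already sequenced both junctions in your own flies, and your homozygotes lack the normal product. Your target is confirmed, so there is no reason to change alleles.

1. Extract DNA from each larva after recording its crawling, keeping the tube number matched to the recording.
2. Combine the two flanking primers and the transposon primer, starting at equal concentrations. Use an extension time sufficient for 620 bp, which will be too short to cross the 7 kb element.
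3. Include wild-type, homozygous mutant, known heterozygous and no-template controls in each run. Obtain the heterozygotes by crossing your mutant to the control line, and extract them as single larvae of the same age.
4. Confirm that those heterozygotes show both bands. The shorter product can dominate, so reduce the transposon primer if the upper band is faint.
5. Separate the products on a 1.5% to 2% agarose gel. Score 620 bp alone as wild type, 340 bp alone as homozygous mutant, and both as heterozygous.
6. Repeat any empty lane. Every genotype should give at least one band, so a blank means that the extraction or reaction failed.
7. Check that the totals approach 1:2:1. Among 150 larvae, expect roughly 75 heterozygotes and 37 or 38 of each homozygote, allowing for sampling variation.

Once the controls read correctly, join the genotype calls to your recordings and compare crawling speed as planned.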